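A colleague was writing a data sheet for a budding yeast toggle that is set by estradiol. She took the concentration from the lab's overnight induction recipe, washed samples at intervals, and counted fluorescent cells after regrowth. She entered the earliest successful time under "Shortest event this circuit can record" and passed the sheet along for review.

That entry could overstate the minimum severalfold. A dose adequate overnight may flip cells slowly, while a stronger one may need much less time. Before signing off, test 1, 2.5, 5 and 10 times the recipe's estradiol for 15, 30 and 60 minutes each, alongside her successful exposure. Check growth, wash twice, and count on cells after several doublings. Report the shortest adequate pulse for each concentration. The evidence comes from bacteria, so this grid must settle whether yeast benefits. Meanwhile, label her figure with its dose and note that higher doses may work faster.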